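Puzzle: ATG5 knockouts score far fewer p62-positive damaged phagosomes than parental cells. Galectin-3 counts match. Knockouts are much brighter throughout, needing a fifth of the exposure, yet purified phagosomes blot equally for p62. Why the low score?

Most likely the p62 is on the phagosomes and your scoring is missing it. Without ATG5, p62 isn't cleared by autophagy and builds up throughout the cell. At a fifth of the exposure, an unchanged phagosomal coat gives a fifth of the signal, and it also stands out less against the bright cytoplasm. Matching galectin-3 counts suggest equal damage, and the blot suggests equal recruitment, which fits with p62 binding ubiquitin without needing ATG5.

The quickest test is to reimage both lines at identical, nonsaturating settings. Draw ring masks from the particle or galectin-3 channel, blind to p62, and measure ring intensity minus the adjacent cytoplasm. Compare those values per damaged phagosome, because a positive/negative threshold or a ring-to-cytoplasm ratio will penalise the knockouts. Similar excess signal in both lines would confirm a scoring artefact.

If the cytoplasm still swamps the rings, remove it by isolating phagosomes before staining. Spin your purified phagosomes or a detergent-free postnuclear supernatant onto coated coverslips, fix, and stain for p62 and galectin-3. Score at least 100 damaged phagosomes per replicate, setting the threshold from undamaged ones. Masking varies between labs and this fix isn't established for p62, so check that parental cells score similarly before and after isolation. If the gap closes, masking is the likely cause.

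Alternatively, extract soluble p62 before fixation with about 0.005% digitonin or 0.05% saponin for a minute or so. Titrate it and treat both lines alike. Check that galectin-3 survives extraction, and use thin confocal sections to reduce haze. Aggregates will remain, so exclude them by the same rule in both lines.

If the rings really are weaker, the next possibility is that the blot is misleading you. The p62 bodies in knockouts can copurify with phagosomes and conceal a real drop in recruitment, perhaps because p62 is trapped in those bodies. Look at the stained, purified phagosomes to see whether the signal forms coats or stray clumps, and run a mock purification from cells given no particles. Check too that the blot is in its linear range and loaded by phagosome number.

Should a deficit survive those checks, run a time course and restore ATG5 to see whether it rescues. Until then, I wouldn't report the low score as reduced recruitment.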